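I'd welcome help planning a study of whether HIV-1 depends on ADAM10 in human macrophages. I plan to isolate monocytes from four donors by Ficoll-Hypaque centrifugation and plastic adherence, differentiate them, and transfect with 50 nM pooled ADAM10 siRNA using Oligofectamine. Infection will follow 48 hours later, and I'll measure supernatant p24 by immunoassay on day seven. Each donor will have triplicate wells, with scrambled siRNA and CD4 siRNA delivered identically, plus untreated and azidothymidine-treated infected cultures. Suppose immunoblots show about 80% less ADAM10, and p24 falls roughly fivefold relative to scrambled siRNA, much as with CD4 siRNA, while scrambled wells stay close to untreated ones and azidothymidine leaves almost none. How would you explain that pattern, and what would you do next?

An siRNA pool depletes its target message, but the lipid and RNA duplexes can also stress macrophages, so the informative comparison is with cells given the same delivery treatment. Since p24 accumulates from productively infected cells, poor cell health could in principle lower it. Here, though, scrambled wells received the same lipid and RNA dose and produced nearly as much as untreated wells, so transfection damage cannot account for a fivefold fall. The CD4 result shows that the assay detects loss of a known host factor, and azidothymidine shows that the p24 comes from new infection, with little carried over from the inoculum.

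I would therefore read the pattern as evidence that ADAM10 supports HIV-1 replication in these macrophages. The residual p24 could reflect the remaining 20% of protein or only partial dependence. Matching the CD4 effect does not place ADAM10 at entry, because day-seven output integrates the whole life cycle.

Next, confirm the assignment with two or three individual siRNAs, checking that p24 tracks knockdown and recording cell number and viability as usual. Analyse log p24 paired by donor, with four biological replicates. Then locate the affected step by measuring total viral DNA, 2-LTR circles, integrated DNA, and cellular versus released p24, ideally within a single round of infection. Finally, an ADAM10-preferring inhibitor such as GI254023X would help establish whether protease activity is required.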